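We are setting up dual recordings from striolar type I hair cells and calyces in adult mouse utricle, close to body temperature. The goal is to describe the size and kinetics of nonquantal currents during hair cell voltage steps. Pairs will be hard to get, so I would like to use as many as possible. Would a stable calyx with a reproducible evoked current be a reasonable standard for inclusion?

You also need independent evidence that the hair cell is sealed. In the crista of young mice near room temperature, depolarizing a K+-filled pipette after seal loss sometimes produces calyx currents closely resembling those of intact pairs. Whether warm adult utricle does the same is an open question, so allow for it whichever internal you use.

Bracket each protocol with raw hair cell records, leaving leak subtraction and whole-cell cancellation off. Use ±10 mV steps at −100 mV to confirm membrane capacity transients and a seal exceeding 100 MΩ. Then run −130 to 0 mV in 10 mV increments and look for nonlinear voltage-gated currents. Waive that last requirement if the cell contains 4-AP.

When a seal does collapse while the calyx survives, repeat your steps to see whether your preparation shows the false response. One silent calyx would not clear the other pairs.

To get the most from scarce recordings, keep protocols short and check between them. Include everything up to the last passing check, and leave the later sweeps out of your kinetics.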